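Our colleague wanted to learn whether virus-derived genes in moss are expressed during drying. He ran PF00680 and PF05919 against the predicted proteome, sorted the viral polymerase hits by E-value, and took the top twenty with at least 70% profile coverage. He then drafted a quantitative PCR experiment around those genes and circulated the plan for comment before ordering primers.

The primer order should wait, because he may be about to measure maturase expression. Reverse transcriptase (RT) relatives, maturases among them, have appeared in the alignments behind both profiles. Neither rank nor coverage reliably excludes them.

He should build trees of those alignments and use well-annotated members to distinguish RTs from RNA-dependent RNA polymerases (RdRps). If both are present, he should train a profile on each group. Otherwise, known RTs can supply the comparison. After rescoring all his hits, he should choose targets only from those that clearly favour RdRp in bit score and withstand further validation.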